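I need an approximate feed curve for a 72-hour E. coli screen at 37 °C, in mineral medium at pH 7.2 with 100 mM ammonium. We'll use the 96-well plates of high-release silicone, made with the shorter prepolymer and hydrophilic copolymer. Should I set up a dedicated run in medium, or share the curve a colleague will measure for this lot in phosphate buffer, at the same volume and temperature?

Sharing means trusting a measurement made without some of my ingredients, and that goes wrong when one of them interferes with the source. With standard silicone I'd be in exactly that position, since this much ammonium halves measurable glucose and a buffer curve promises double what arrives.

But the error requires a susceptible matrix. Ours is the reformulated one, whose delivery hardly changes with ammonium, pH or osmolality. Nobody knows which alteration is responsible, but we're using the whole formulation, and temperature and lot will be the same.

I'll share the buffer curve. I'll use its own slope and intercept, since this material has a larger opening burst, and apply no ammonium adjustment. For planning, I can expect about 25 mg per well over the three days.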